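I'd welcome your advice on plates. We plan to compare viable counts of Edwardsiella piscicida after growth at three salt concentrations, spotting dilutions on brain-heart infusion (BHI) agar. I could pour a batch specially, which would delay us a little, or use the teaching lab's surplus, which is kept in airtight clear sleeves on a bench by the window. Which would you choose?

Drying is the obvious objection to stored plates, but airtight sleeves should have prevented it. I am more interested in the fact that you will ask single cells to establish themselves on a medium that has been heated and then left in the light. Such handling can create inhibitors that a mass of cells removes easily and a lone cell cannot. A plate can therefore support a heavy streak and still be unfit for counting.

Your highest dilutions would be the vulnerable ones, and counts would err low. If salt-stressed cells were more sensitive, you could mistake poor recovery for death in the flask. For E. piscicida this is only a suspicion. It comes from its relative E. ictaluri, which can form patches instead of colonies on ordinary BHI agar, probably because of peroxide. Bovine liver catalase at 100 U/mL restores isolated colonies there, although even that rests on one strain.

So pour your own, but don't rely on freshness, since autoclaving can also produce peroxide. Cool the agar to 45–50 °C, split it, and add freshly dissolved, filter-sterilized catalase to one half at 100 U/mL. Keep both cold and dark. Spot the same dilutions on each, including a culture from your highest salt concentration. Equal, well-separated counts would let you omit the enzyme. If plain agar gives fewer colonies, or patches that vanish at the next dilution, use catalase in every counting plate, and assess any selective medium against the supplemented agar.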